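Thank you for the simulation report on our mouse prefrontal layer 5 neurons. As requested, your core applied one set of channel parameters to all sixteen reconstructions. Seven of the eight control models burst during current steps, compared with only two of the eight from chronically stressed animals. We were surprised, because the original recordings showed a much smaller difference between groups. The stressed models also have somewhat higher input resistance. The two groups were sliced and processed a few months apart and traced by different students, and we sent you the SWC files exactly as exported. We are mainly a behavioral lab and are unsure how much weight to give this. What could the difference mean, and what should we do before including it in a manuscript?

Give it little weight yet, because stress is confounded with processing batch and tracer. My first suspect is dendritic diameter, since thinner tracings raise input resistance and alter bursting. Shorter apical dendrites can also remove bursting in pyramidal models by reducing the separation between the soma and the dendritic spike zone. Shrinkage or truncated branches could shorten them, as could real stress-induced apical retraction.

1. Compare diameters, lengths (including the apical trunk), cut endings and scaling between groups. Uniform thinning suggests an artifact, while selective apical loss without cut endings suggests biology.
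2. Compare each model's input resistance with its recording.
3. Have one blinded person retrace three or four cells per group, then all sixteen if discrepancies appear.
4. Ask us to rerun those, and all cells with standardized diameters. If apical lengths differ, we can also test whether matching them restores bursting.

If the difference survives the tracing and diameter checks, present it as a prediction from morphology alone, alongside the recordings and batch caveat, since real neurons may compensate through their channels. Otherwise, omit the group claim.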